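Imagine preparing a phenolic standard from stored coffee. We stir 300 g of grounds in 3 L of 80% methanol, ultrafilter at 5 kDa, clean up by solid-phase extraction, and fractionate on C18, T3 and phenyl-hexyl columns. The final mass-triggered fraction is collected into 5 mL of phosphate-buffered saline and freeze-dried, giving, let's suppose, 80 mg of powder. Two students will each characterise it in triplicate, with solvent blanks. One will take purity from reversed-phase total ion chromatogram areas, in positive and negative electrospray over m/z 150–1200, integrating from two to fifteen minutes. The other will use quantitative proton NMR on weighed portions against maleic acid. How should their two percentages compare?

We first need to ask what each percentage is a fraction of. The chromatogram gives the target's share of the ion signal recorded within the chosen time and mass windows. Quantitative NMR gives the amount of target against a known amount of maleic acid, which we convert to mass and divide by the mass of powder weighed. The two can agree only if nearly everything in the powder shows up in the chromatogram.

After three columns, we can reasonably expect few organic contaminants. However, we collected the fraction into phosphate-buffered saline, and freeze-drying leaves its salts behind. Ordinary PBS contains roughly 9.5–10 g of salts per litre, so 5 mL contributes nearly 50 mg. That is about 60% of our 80 mg, leaving only about 30 mg for the phenolic, other organics and residual water.

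The first student will miss this salt. It passes through a reversed-phase column essentially unretained, normally before integration begins at two minutes, and its simple ions lie below m/z 150. Any larger salt clusters emerge at that same early time. The second student will see no salt peaks in the proton spectrum either, but the balance counts the salt in every portion, so it lowers the calculated purity. Solvent blanks and triplicates will not close the gap, and both students may get very consistent numbers. Differences in ionisation among minor organic impurities are likely to matter far less.

To obtain a purer solid, we would desalt it or collect into a volatile solvent. As it stands, we should expect the chromatographic figure to be high, perhaps 90% or more, and the NMR figure to be roughly 40% at best. The NMR value is the one to use when weighing out this standard.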